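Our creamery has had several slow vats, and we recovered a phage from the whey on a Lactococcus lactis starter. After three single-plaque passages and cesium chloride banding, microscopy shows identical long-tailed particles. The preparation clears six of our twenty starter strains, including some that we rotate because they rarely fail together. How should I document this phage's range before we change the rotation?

Record the six strains as cleared by the preparation, which may hold several phages. Similar-looking phages can remain together through passaging and banding, even within single plaques, so two narrow ranges could resemble one wide range. Evidence for this persistence is sparse, and you will need to test your material directly.

The decisive step is deep sequencing of nuclease-treated particles from the assayed batch. Assemble all clean reads de novo, examine every viral contig and the unmapped reads, and count complete genomes with their own terminase, portal and capsid genes. One genome covering essentially all viral reads justifies treating it as one phage, within the detection limit.

Should several appear, make a specific PCR for each and test lysates from several new plaques. Include uninfected starter, since lactococci often carry prophages. Resequence lysates with a single marker, or report co-occurring phages if the markers never part.

Finally, verify multiplication on each cleared starter by dilution plating. With a mixture, use genome-specific quantitative PCR to learn which member rises above its input level.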